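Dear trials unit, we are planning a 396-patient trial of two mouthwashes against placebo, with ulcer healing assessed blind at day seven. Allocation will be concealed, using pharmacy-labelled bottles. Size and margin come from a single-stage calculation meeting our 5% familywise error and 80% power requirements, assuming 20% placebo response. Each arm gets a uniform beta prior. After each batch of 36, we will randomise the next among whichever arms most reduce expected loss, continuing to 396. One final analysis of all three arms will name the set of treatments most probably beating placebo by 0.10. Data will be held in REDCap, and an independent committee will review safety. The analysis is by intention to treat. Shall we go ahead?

Several features that might worry me look manageable. A day-seven binary outcome arrives quickly enough to guide later batches, provided recruitment allows for the lag. Uniform beta priors carry only about two patients' worth of information per arm. Pharmacy labelling and blind assessment protect against selection and assessment bias, and with one final analysis there is no repeated opportunity to declare success.

I then check where the error guarantee comes from. A single-stage calculation assumes that arm sizes are fixed independently of outcomes. With 132 patients per arm and 20% response, the standard error of a difference is roughly 0.05. Your 0.10 margin is therefore about two standard errors, which plausibly gives a familywise error near 5% under equal allocation.

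Your trial fixes only the total. Each arm's size depends on its earlier results, so an arm with an unlucky start may receive few further patients and keep its misleading estimate. If that arm is placebo, both mouthwashes look better together. On the other hand, directing patients towards unresolved comparisons may improve accuracy, so I cannot assume that the error rises. The posterior remains valid under its model, but that does not preserve a frequentist error rate or power calculated for another allocation scheme.

The rule also permits batches without placebo. If ulcer severity or background healing changes over recruitment, pooling across batches could mistake that change for a treatment effect. I have no evidence of such drift, so I would test sensitivity to it before restricting the algorithm.

I would take one precaution before recruiting: simulate the exact allocation and final decision rules with neither, one and both mouthwashes effective, across plausible placebo rates and modest drift, adjusting the size or margin only if your targets are missed. The design may well pass, but I am fairly confident that the present calculation alone does not establish 5% error and 80% power.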